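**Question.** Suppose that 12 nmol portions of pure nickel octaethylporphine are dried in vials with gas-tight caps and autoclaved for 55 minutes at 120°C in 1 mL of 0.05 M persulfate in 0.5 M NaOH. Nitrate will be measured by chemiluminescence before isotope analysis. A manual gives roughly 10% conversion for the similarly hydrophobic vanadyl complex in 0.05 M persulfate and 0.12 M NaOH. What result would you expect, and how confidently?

**Model answer.** Escape of nitrogen as ammonia from hot alkali can be discounted because the vials are gas-tight.

The obvious forecast, 10% of 48 nmol, assumes that similar compounds give similar yields even when the reagent changes. Yet a poor yield does not identify its own cause. Where a reaction steadily depletes something in its medium, an inadequate medium can make a perfectly digestible substance look resistant.

Persulfate at 0.05 M removes about 0.1 M hydroxide as it decomposes. That is most of the manual's supply but only a fifth of ours. A prediction of about 5 nmol of nitrate may therefore be far too low, and anyone enlarging the aliquots to compensate could overshoot by up to tenfold.

Indeed, the dried vanadyl complex is almost completely converted by persulfate in 0.5 M NaOH without ultraviolet treatment. Its poor showing in weaker recipes is probably due to a shortage of base rather than to hydrophobicity. I would therefore suspect a result nearer 48 nmol, but complete conversion has not been established for the nickel complex.

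To settle it, I would keep the 12 nmol portions and irradiate half of them in dichloromethane for six hours before drying. Both sets would be digested with their own blanks, and each yield calculated as blank-corrected nitrate divided by 48 nmol. If irradiation is unnecessary, the sets should agree in both yield and δ15N. Until they do, nickel samples intended for reporting should be irradiated.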